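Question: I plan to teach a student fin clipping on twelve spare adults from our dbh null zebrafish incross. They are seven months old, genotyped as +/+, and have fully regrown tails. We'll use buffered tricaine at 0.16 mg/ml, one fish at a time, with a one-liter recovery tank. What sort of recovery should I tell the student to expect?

Best answer: With a standard dose and a mutant family, it pays to ask exactly who is going into the bath, since relatives that look alike can differ in what they survive. In this family, adult homozygotes often die after 0.16 mg/ml, for no known reason. An unsorted tank from that incross would be about one quarter homozygous, and would need 0.08 mg/ml throughout.

Your twelve have already been identified as wild type, though, and the routine dose is appropriate for them whatever their siblings carry.

Go ahead at 0.16 mg/ml. Have the student clip when the fish has rolled over and ignores a gentle pinch, with its gill covers still moving steadily. Once in fresh system water, each should right itself and swim normally within a few minutes.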